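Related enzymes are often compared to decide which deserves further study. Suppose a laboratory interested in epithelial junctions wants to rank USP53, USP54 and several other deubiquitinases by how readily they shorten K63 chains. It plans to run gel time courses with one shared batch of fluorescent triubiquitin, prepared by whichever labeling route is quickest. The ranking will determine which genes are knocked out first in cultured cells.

A shared substrate does not guarantee a fair ranking. Tetracysteine chains labeled with FlAsH suppress cleavage by USP54, while other enzymes may tolerate them, so USP54 could be wrongly passed over. Prepare the common batch by attaching TAMRA–maleimide to a unique cysteine at the C-terminal end of the proximal subunit. For every enzyme, verify with Coomassie that dyed and undyed chains are consumed at similar speeds in matched reactions. Do this before adjusting concentrations, since topping up a sluggish reaction lets a dye effect pass for a biological difference.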